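A score that responds to two things will flatter whichever group has more of the one you forgot. Take brain waves recorded on a coarse grid. Intricate waves read too fast, probably because averaging cancels timing gradients that point different ways. A condition with more fine structure can therefore seem faster, even with identical equipment.

Or take visual search, where people learn to ignore a location that often holds a distractor. Those most easily distracted have most to suppress, so their learning scores run high. Complexity gets reported as speed, and distractibility as learning.

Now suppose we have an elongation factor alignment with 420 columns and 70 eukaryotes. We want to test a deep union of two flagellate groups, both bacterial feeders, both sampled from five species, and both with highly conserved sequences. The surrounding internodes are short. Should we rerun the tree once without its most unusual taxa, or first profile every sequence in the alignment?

Again the candidates are distinctive in something that feeds the score, and that alone can set them apart. Sequences resemble each other through close kinship, but also through having changed little. If quicker lineages pull together, our flagellates may be stranded side by side, and conservation gets reported as kinship. That direction is peculiar to trees, and our analogies couldn't have supplied it. A single rerun may reassure us falsely, since neighbours with branches only twice as long may be enough.

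So profile everything, using measures that don't depend on our tree. Tally each sequence's private changes at otherwise conserved columns. Next, offer parsimony 100 random sequences, one per run, as bait for divergent branches. Discard taxa that take at least 5%, and expect about four rounds, because the worst offenders conceal the next. Close relatives hide each other's changes, so repeat both measures with only each lineage's slowest member. If the flagellates remain the slowest throughout, report that their union cannot be told from artifact, whatever its support.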